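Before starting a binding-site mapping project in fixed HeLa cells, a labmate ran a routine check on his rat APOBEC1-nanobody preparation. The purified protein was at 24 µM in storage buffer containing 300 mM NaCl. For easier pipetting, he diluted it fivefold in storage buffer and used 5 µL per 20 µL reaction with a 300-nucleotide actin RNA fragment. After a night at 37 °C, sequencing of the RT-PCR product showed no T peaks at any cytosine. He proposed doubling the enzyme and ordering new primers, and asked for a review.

The likely fault is salt carried in with the protein. Each component contributes stock salt concentration × added volume / reaction volume, so his enzyme brought 300 × 5/20 = 75 mM NaCl. That can make an active preparation look blank by Sanger sequencing. Doubling the volume would raise it to 150 mM. He should repeat the test before changing primers.

1. Use 1 µL of undiluted stock per 20 µL. This supplies the same 1.2 µM enzyme but only 15 mM NaCl.
2. Count any salt in the other components and bring the total to about 20 mM. Include 20 mM Tris pH 7.5, 5 mM DTT, RNase inhibitor and 0.1 µM RNA.
3. Prepare a no-enzyme control and further tubes at 50, 75 and 150 mM NaCl. The evidence comes from one fusion on one RNA, and experience in other labs is mixed, so he needs to find his own limit.
4. Incubate for 16 hours at 37 °C. Dropping to 25 °C can also eliminate the signal.
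5. Reverse transcribe, amplify and sequence. Calculate T/(C+T) from sense-strand peak heights, especially at unpaired cytosines following A or U. Minor peaks of about a quarter indicate success, and editing below roughly 5–10% is unreadable.

Only if the warm, low-salt tube stays blank should he suspect the protein or primers.

In the fixed cells, this sensitivity becomes a useful switch. He should bind the fusion and wash off the excess on ice in phosphate-buffered saline, rinse twice in cold low-salt buffer, and incubate in that buffer overnight at 37 °C. He should titrate around 1 µg/mL, since too much or too little reduces specificity. He can then keep clusters shared by three replicates, subtract those in buffer-only controls, and confirm that known sites are enriched over a control without primary antibody.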